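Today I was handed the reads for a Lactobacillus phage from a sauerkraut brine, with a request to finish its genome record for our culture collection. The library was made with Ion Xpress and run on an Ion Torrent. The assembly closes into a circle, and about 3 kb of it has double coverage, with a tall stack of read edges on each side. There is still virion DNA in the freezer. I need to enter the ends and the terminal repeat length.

My first instinct is to enter the two stacks as the termini, but they only tell me where library fragments end. If terminal DNA dropped out of the library, the stack and the coverage step would shift inward together. Another library made the same way could repeat the shift. With this preparation, one end can be right while the other falls about 75 bp short.

So I need that frozen DNA. For each end, I will place an outward-facing primer inside the repeat, 150–250 bp from the stack, and Sanger-sequence the virion DNA directly, reading well past my prediction. Where one repeat copy runs out, the signal should roughly halve and show an extra, untemplated A. The base before that A is my terminus, and I will recalculate the length from the two confirmed ends.

Could I just add 75 bp? No, because that figure rests on little evidence and its cause is unknown. Until I have traces, my entry will say that both positions are approximate, either could lie roughly 75 bp further out, and the length is a likely minimum.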